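Even a conventional low-salt buffer can be enough to part some protein pairs on a gel filtration column. Salt screens the charges that unite them, and passage through the resin separates them. Partners that work together in culture medium consequently appear not to bind.

A protease applied to intact bacteria should remove only surface proteins. When an engineered protein makes the envelope leaky, internal material disappears too and is scored as exposed. The customary anchored control may persist, possibly through inaccessibility. Both methods alter the most susceptible part of the sample without announcing it.

**Worked case.**

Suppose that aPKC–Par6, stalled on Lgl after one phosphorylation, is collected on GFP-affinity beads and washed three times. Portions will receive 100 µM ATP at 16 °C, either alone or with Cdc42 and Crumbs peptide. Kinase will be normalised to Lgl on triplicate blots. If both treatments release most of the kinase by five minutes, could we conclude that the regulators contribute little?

The inference requires isolation to have preserved the starting state, yet weak associations fail before strong ones. The washes stand in for the column, and ADP for the departing partner. Lgl, like the anchored control, remains whether or not anything subtler has gone. Release kinetics suggest that most isolated complexes have an empty nucleotide pocket, although this has not been measured directly. ATP thus bypasses slow ADP departure, the very step that the regulators appear to accelerate. Similar curves would not show that they are unimportant.

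Neither lower salt nor an additional marker is the remedy here, which is to re-create the product-bound state. Incubate the beads with 10 µM ADP and 10 mM MgCl2, taking 10–15 minutes as a starting point. Keep the reaction at 16 °C, add the regulators immediately before 100 µM ATP, and compare initial rates. Expect little release with ATP alone or regulators alone, and essentially complete release by 15 minutes with both.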